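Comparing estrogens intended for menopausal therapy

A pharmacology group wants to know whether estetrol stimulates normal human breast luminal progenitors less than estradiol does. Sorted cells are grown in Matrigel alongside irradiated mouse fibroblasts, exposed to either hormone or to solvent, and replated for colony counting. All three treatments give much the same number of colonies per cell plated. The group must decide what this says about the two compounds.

Such uniform counts can arise when the supporting cells have already supplied the stimulus. Fibroblasts alone can bring progenitor frequency to almost twice its starting value, leaving estradiol little to add. When the reference hormone is obscured, a quiet test compound cannot be called inactive.

The remedy is to let dense seeding sustain the epithelium. Measure input frequency, then place 50,000 progenitors alone on each 50 µL growth factor-reduced gel, excluding phenol red throughout. Give one week with pituitary extract and one without, adding solvent, estetrol or 10 nM estradiol in the second, each with and without 500 nM fulvestrant. Count colonies on feeders and divide by epithelial cells plated.

Before ranking compounds, verify that solvent stays near input and estradiol roughly doubles frequency. This check matters because the evidence is sparse, varies among laboratories, and concerns estradiol only.

Assess PGR, GREB1, H19 and ESR1 jointly at 24 hours, and consider a seventh-day sample. Estradiol commonly induces PGR, but not everywhere, so static PGR and TFF1 are insufficient grounds for discarding cultures.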